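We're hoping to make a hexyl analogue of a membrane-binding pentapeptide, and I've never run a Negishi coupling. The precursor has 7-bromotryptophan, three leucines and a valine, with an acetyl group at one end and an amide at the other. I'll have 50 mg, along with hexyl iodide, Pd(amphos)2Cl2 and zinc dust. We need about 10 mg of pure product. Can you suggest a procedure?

Start from the fact that nothing on this molecule carries a charge or helps much to keep its chains apart. Compounds like that often resist dissolving, and a catalyst starved of dissolved substrate probably loses ground to competing chemistry.

If you borrowed the neat DMF used for protected amino acids, you could therefore end up with mostly starting material and peptide that has simply lost its bromine. With the less reactive 7-bromo isomer, you might miss even your modest target.

Make up the peptide in three volumes of anhydrous DMF to two of anhydrous DMSO, and see that it dissolves at reaction concentration. DMSO is compatible with this coupling, but keep DMF in the majority, because neat DMSO appears to work less well. The ratio isn't established for your isomer, so try a few milligrams first, and 3:1 as well if possible.

Degas for half an hour, and add the solution last to dry, activated zinc (4.4 equivalents), catalyst (10 mol%), solvent and iodide (four equivalents) under argon. Stir hard at 40 °C for one to two days, and scale up whichever mixture gives more hexylated peptide by LC-MS.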